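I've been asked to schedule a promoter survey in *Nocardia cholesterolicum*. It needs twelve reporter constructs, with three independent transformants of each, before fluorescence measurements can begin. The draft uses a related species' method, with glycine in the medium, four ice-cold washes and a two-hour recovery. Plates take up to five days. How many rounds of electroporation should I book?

Any number I give assumes a yield, and this yield is being borrowed along with another organism's handling. Conditions that leave one species freely suspended may gather its cousin into lumps, whose inner cells are probably hard to reach with either DNA or an electric pulse.

Here the chilled washes are the risk. They can make this organism clump and give very few transformants, so a timetable based on the relative would run short. Constructs would come back with one clone or none, and each repeat would cost most of a week.

Room-temperature washing tends to reduce the clumping and give many more colonies, but there's no dependable multiplier to schedule by. I'll therefore book a pilot first. I'll wash three times in water and once in 10% glycerol, all at room temperature, checking dispersion each time, and ice only the finished suspension. Confirmed transformants per pulse, from independent cultures, will tell me how many rounds to reserve. Since frozen storage is unvalidated, each round gets a fresh batch, washed at room temperature and used immediately.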